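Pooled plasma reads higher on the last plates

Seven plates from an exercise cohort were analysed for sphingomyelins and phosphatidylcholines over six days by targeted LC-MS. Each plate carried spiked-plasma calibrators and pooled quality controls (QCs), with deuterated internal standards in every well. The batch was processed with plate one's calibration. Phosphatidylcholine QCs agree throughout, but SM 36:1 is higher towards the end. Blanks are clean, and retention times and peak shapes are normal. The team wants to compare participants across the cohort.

Suspect a changing calibration slope. The analyte/internal-standard ratio can move during a long run even when the standard is an exact, co-eluting analogue, and sphingolipids are the most frequent examples. Results then scale with the current slope divided by the one applied. A single fit through all seven series would leave the rise in place.

1. Refit each series independently as R = a + bC with 1/C weighting, where R is the area ratio and C is the added concentration.
2. For discovery purposes, retain curves with r² greater than 0.99 and no fewer than six standards within 25% of nominal. Regulated assays demand stricter limits.
3. Reassign every sample and QC to the retained curve nearest in injection time on the same instrument. This is the step that corrects the error.
4. Calculate C = R/b, because the intercept of a plasma curve contains endogenous lipid and your blanks are negligible. Reserve C = (R − a)/b for analyte-free calibrator matrices.
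5. Display slopes and QC concentrations against injection time, class by class. Slopes that rise alongside the original QC values support the diagnosis.
6. Work out the QC coefficient of variation (CV) both ways. The corrected CV should be 25% at most, without a trend or jumps where curves change. Combine curves only for lipids with steady slopes and QCs.
7. Where neither a nearby curve nor stable, precise QCs support a comparison, rerun those samples as alternating replicates next to new calibrators.

A badly affected lipid might shed up to about half its CV, but evidence on the size of the gain is thin, so rely on step 6. This approach has not been shown to beat QC-based LOESS smoothing.

In future batches, keep one evenly spaced series per plate, add a final series, randomise study groups, and inject a QC at least every 20–30 samples.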